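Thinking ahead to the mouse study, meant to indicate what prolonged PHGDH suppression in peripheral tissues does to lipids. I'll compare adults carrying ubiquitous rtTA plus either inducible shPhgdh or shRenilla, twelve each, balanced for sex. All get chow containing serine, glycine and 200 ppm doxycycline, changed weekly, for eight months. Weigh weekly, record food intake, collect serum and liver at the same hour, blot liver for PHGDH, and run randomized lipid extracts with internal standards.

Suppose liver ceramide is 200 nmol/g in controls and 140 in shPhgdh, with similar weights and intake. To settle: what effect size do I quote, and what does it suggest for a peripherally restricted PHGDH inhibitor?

Let's imagine that a peripheral inhibitor later fails to lower ceramide, although all our controls looked fine. What could we have missed? Doxycycline, rtTA and hairpin expression are shared between groups, and weight, intake and sampling time are matched.

One thing our liver blot cannot see is the brain. The rtTA is ubiquitous, so could eight months of doxycycline suppress brain PHGDH and change liver lipids indirectly? We would need substantial brain knockdown, followed by a neural or hormonal effect big enough to lower ceramide by nearly a third without changing weight or feeding. Doxycycline enters the brain relatively poorly, and 200 ppm is a modest dose. Its concentration reaches a plateau, so months of feeding do not keep raising exposure. Meanwhile, we have a direct peripheral explanation, since serine is a substrate for ceramide synthesis. A brain blot at necropsy would document sparing, but a central cause is unlikely.

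The other step is going from hairpin to drug. Knockdown removes protein continuously and may affect unintended transcripts, whereas an inhibitor blocks activity according to its exposure. An off-target effect that happens to lower a serine-derived lipid is the less likely explanation, but differences in depth and duration of suppression could readily change the magnitude. Dietary serine and glycine make this a relevant comparison for treatment on a normal diet.

Provided the blot confirms knockdown, we quote 30% lower liver ceramide than in doxycycline-fed shRenilla controls, a difference of 60 nmol/g, with a confidence interval calculated from the individual mice. This suggests that a peripherally restricted inhibitor achieving similar sustained suppression would also lower liver ceramide, without necessarily changing weight or intake. The 30% is our measured knockdown effect and a rough benchmark for the drug.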